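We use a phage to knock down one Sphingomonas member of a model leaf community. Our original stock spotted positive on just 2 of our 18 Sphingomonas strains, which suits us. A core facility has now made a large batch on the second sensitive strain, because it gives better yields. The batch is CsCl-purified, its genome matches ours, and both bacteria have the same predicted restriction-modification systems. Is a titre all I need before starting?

Repeat the whole specificity panel with the facility's batch first. Put old and new stocks on the same lawns at equal titre, in triplicate, and record turbid zones as well as clear ones. A different production host can turn a phage that inhibits a tenth of a panel into one that inhibits over two thirds, despite matching genomes, CsCl purification and matching predicted defences. Host-applied methylation is suspected but unproven, and your batch may not shift at all. Plate dilutions on any new positives to see whether the phage actually multiplies there.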